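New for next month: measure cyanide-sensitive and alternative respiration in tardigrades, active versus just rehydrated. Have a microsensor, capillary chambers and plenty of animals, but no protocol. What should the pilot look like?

First find a loading that gives a clean slope. Try 10, 30 and 100 rinsed, starved animals in a few microlitres at constant temperature, aiming for five times the blank drift while staying above 70% air saturation.

Using active animals, titrate KCN (0.1 to 2 mM) to a plateau, then SHAM (0.1 to 2 mM) on top. Compare vehicle, KCN, SHAM and both in each state, with four chambers each plus matched blanks. Fix the timing, say 30 to 60 minutes after rewetting, match inhibitor exposure, and score recovery, since dead animals skew rates.

Cyanide escapes as HCN, so dose in a hood and seal promptly. Cyanide-resistant uptake removed by SHAM estimates alternative oxidase capacity. Confirm it with propyl gallate, and test the final rinse for microbial respiration. Don't read vehicle minus inhibitor as a pathway's share, since either drug alone can raise uptake, and stress may erase or reverse that rise. This may not hold in tardigrades, so check both states against their own vehicle.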